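To measure how strongly a protein gathers around the spindle of a dividing worm embryo, microscopists compare it with a tracer that should drift about passively. Fluorescent dextran is the obvious candidate, yet for unknown reasons it gathers there too, and dividing by its signal can wipe out real enrichment. Any reference that shares the behaviour being sought makes that behaviour look smaller.

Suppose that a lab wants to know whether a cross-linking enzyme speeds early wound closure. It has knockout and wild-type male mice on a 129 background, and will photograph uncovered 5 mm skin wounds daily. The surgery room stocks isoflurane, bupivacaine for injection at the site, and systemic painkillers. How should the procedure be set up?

Numbing every wound seems even-handed, but it turns the reference animals into treated animals. If the treatment mimics the mutation, the contrast shrinks. Like dextran behaving as an enriched protein would, a normal mouse could heal as slowly as a mutant, and a useful enzyme would appear idle. Here, though, the drug reaches both groups, so swapping the reference alone won't help.

Bupivacaine at the wound can slow closure for days after the numbness fades, enough to abolish a real genetic difference, while every wound still finishes on schedule. Findings vary between laboratories, so test for this in your own mice.

Assign each genotype at random to bupivacaine or saline, running all four groups together with alternative pain relief chosen with a veterinarian. Express each wound as a fraction of its starting area, and compare the genotype gap over days 0–5 with and without the drug. Overlapping curves under bupivacaine alone leave the enzyme's role unresolved.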